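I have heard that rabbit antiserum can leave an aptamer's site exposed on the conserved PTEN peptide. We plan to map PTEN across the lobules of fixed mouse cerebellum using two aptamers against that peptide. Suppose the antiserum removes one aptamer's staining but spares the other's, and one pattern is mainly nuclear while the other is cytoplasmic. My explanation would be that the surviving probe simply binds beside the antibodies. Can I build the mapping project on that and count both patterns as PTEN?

That is the likely explanation, and it justifies keeping the probe, but it cannot yet support the map. Because the compartments differ, the antibodies might fail to reach or saturate PTEN in one of them, or the surviving probe might stain another protein.

First establish whether its site is free. Capture immune and pre-immune antibodies on protein A beads, incubate with or without 3 µM peptide, and then add 1 µM aptamer. Allow an hour and three washes for each incubation. Quantify eluted aptamer by real-time PCR, running the blocked probe separately as a negative control. Enrichment that needs both peptide and immune antibody demonstrates simultaneous binding, though it does not identify what stains in a section.

For that, pre-incubate 250 nM aptamer with 12.5 µM recombinant PTEN and stain with the mixture. Its signal should drop while an unrelated aptamer's holds. Also blot pull-downs from cerebellar homogenate for PTEN, with the same control. Neither excludes a second target, and soluble PTEN would sequester a cross-reactive probe too. PTEN knockout tissue is the stronger test, so seek it out, and complete this validation before counting both patterns as PTEN.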